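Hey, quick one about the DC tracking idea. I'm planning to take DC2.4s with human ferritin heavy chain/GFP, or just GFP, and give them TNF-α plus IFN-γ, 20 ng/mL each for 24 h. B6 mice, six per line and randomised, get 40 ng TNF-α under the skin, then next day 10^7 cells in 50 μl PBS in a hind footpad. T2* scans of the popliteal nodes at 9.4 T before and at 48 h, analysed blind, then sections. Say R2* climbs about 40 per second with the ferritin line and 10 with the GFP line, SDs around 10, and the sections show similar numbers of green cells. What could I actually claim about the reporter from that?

I start from what R2* responds to, which is local field variation, here mainly from stored iron and deoxygenated blood. Ferritin only gives contrast once it holds iron, and you mention no iron loading. That could limit the signal in practice, but serum and tissue supply some iron, and poor loading wouldn't create the difference you describe.

Could inflammation or the arrival of cells darken the node anyway? With TNF-α and ten million cells, I'd expect some change in blood volume, cellularity and debris. But the GFP mice get all of that too, so an inactive reporter should leave both groups near 10 per second. Similar green counts argue against the roughly fourfold difference in arrival needed otherwise, and 48 hours is early for a substantial adaptive response to human ferritin. The excess is 30 per second, with a rough 95% interval of 17 to 43.

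I also wonder whether the iron is still inside living DCs, since host macrophages can retain material from dead ones. Intact green cells would support the DCs being a source, though MRI can't apportion the signal. That limits claims about viability without undoing the comparison.

So I'd claim that ferritin heavy chain works as an MRI reporter for these DC2.4 cells in the draining node, adding about 30 per second to R2* at 48 hours and 9.4 T, with no obvious change in their accumulation there. I wouldn't extend that to counting live cells, detecting smaller doses or preserved immune function.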